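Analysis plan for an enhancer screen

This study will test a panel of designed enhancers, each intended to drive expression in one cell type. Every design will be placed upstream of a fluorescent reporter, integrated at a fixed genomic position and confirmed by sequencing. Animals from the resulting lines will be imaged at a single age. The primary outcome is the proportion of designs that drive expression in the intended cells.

No line will be classified as inactive from the reporter alone. Loss or altered identity of the target population would produce the same blank image, and matched integration, confirmed sequences and expression in other lines cannot rule this out.

We will therefore co-stain approximately ten animals per line for a transgene-independent cell marker, in parallel with a positive line. The population will be located anatomically, imaged in full and compared with controls for size and marker intensity.

Lines with reporter in marked target cells will be classed as active. Those with a normal marker pattern and no reporter will be classed as having no detectable activity at the age tested. Those lacking both will be classed as inconclusive and examined with a second marker and an independent transformant. Technically failed stains will be repeated. Marker loss alone will not be described as cell death or attributed to the enhancer.

All three categories will be reported with animal counts. The success rate will be active lines divided by all tested lines, because excluding inconclusive ones could inflate it.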